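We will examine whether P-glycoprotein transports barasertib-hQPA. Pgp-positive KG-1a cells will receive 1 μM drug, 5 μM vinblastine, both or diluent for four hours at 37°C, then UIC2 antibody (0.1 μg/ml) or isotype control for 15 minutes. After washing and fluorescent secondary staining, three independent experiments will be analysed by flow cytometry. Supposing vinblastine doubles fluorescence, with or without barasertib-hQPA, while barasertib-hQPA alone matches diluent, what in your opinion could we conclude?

The UIC2 shift measures how much Pgp sits in an antibody-reactive conformation, which is only indirectly related to how much drug it moves. Your vinblastine control shows that the cells and staining can report a shift. Using it to interpret a negative, though, assumes that any transported drug would hold a similar fraction of pumps in that state.

That assumption is weak. You are comparing 5 μM of a strong shift inducer with 1 μM of a compound whose affinity and transport kinetics may be quite different. Roughly, if the shift scales with occupancy, a drug occupying a tenth as many pumps would raise fluorescence by only 10%, which is easily missed, yet could still be exported enough to protect the cell. Some established substrates, including etoposide and colchicine, give little or no UIC2 shift, so a false negative is a realistic outcome.

The combination arm doesn't close the gap. Vinblastine could simply outcompete a weaker substrate or bind a different site, leaving the doubling intact. That arm does make substantial quenching or drug-induced loss of surface Pgp unlikely.

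You could conclude that 1 μM barasertib-hQPA neither detectably changes UIC2 reactivity nor blocks the vinblastine shift under these conditions. It could still be a Pgp substrate. To find out, measure its accumulation and efflux in KG-1a by LC-MS/MS or radiolabel, with and without a selective inhibitor such as zosuquidar, including nanomolar drug concentrations and a Pgp-negative line. Greater retention with inhibitor only in Pgp-positive cells would support transport, especially alongside stronger suppression of histone H3 phosphorylation.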